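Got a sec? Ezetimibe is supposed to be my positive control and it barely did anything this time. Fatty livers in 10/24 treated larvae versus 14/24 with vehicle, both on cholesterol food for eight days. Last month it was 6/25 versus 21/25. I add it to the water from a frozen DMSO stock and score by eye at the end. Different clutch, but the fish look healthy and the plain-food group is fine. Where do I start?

Start with the cholesterol food, how much they ate and when they last ate. Your vehicle group fell from 84% to 58%, which a bad ezetimibe stock can't explain, and weaker induction leaves less room for rescue. With 24 larvae per group, this result is also compatible with a real drug effect, so I wouldn't conclude that it failed.

These are the causes I'd consider, in order.

- The dietary challenge may have been weaker. Check the food's batch and age, the ration and the stocking density. Healthy plain-food controls don't test this. Make a fresh, evenly mixed batch, weigh the rations and look for full guts after feeding.
- You may have scored sooner after the last meal. Cholesterol-fed livers darken over about two days without food, so scoring within the first day can miss a quarter or so of responders. Compare the timing of your two runs.
- This clutch may respond less strongly. Split two or three clutches across all treatments and track them separately.
- Your scoring threshold may have shifted, which happens easily with borderline livers. If you have images, shuffle both runs together and rescore them blind. That's the quickest check you can do today.
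- The drug exposure may have dropped, since the treated group also rose from 24% to 42%, although that could be chance. Thaw the stock fully, look for crystals before and after dilution, and confirm the renewal schedule. Replace a repeatedly thawed tube with single-use aliquots.

For the next run, use fresh food and compare plain food, cholesterol plus vehicle, cholesterol plus old stock and cholesterol plus fresh stock. Aim for three containers of about 20 per group, ideally one per clutch, with matched DMSO and daily renewal. Fast all groups for about 48 hours before scoring, and check that plain-food livers stay clear.

If vehicle returns to 80% or more and both stocks work, the drug was fine. If only fresh stock works, discard the old one. If one clutch lags on the same food, it's clutch variation. Should induction stay weak throughout, feed a few days longer and confirm with Oil Red O.

Set a minimum induction for future runs beforehand, say 70%, and repeat any test compounds from this one, since their negatives aren't interpretable.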